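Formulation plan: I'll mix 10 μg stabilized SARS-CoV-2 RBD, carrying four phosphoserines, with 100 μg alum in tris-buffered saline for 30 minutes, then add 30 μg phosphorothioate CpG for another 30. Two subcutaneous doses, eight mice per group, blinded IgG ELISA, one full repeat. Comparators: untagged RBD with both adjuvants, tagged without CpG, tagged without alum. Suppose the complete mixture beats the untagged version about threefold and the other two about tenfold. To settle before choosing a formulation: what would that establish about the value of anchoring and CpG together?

Your antigen first has to stay on the alum when CpG arrives. You are adding roughly 4 to 5 nmol of oligonucleotide to 0.4 nmol of RBD, so competition is worth considering. However, the RBD binds first, occupies little of the surface, and holds on through several phosphate monoesters, which exchange onto alum much more strongly than CpG's backbone diesters do. Any shortage of sites should mainly leave CpG unbound. Displacement would have to be extensive to undo anchoring, and that fits poorly with a threefold advantage over untagged RBD in the same mixture. After injection, tissue phosphate and proteins should likewise strip untagged antigen much sooner.

At the ELISA, antibodies against the tag could inflate the tagged groups' titres. They would need to supply about two-thirds of the signal to explain the threefold gain, which is unlikely for such a small addition. Coating every plate with untagged RBD removes the question.

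The result would establish that the complete mixture is the best of these four for binding IgG, and that each component contributes when the other two are present: about threefold for the tag, and tenfold each for CpG and alum. That is a sound reason to choose it, with anchoring the likeliest explanation for the tag's benefit. It would not establish synergy between anchoring and CpG, because you lack untagged RBD on alum without CpG. Add that group if you want to claim that CpG increases the benefit of anchoring.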